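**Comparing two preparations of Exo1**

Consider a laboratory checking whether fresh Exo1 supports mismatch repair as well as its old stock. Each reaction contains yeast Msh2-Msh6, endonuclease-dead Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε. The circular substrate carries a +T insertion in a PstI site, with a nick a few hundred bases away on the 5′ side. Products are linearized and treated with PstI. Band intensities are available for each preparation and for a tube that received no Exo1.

A hasty comparison of fragment brightness would mistake uneven loading for a difference in activity. Express each lane as percent cleaved, using 100 × fragments / (fragments + full-length linear DNA).

Next, consider whether cleavage could occur without repair. PstI can nick an uncorrected +T site on its insertion-free strand. Where active Mlh1-Pms1 incises the other strand within about five nucleotides, the two cuts imitate repair. Such reactions need a background tube that lacks polymerase but retains all the nicking proteins.

Here the Mlh1-Pms1 is catalytically dead, and the original nick is too distant to complete a break. PstI nicking alone leaves the linearized molecule at full length on a native gel. Strand displacement is not a concern either, because the polymerase is ε. The fragments can therefore be read in the ordinary way, as products of excision and resynthesis.

Subtract the value without Exo1 from each complete reaction, and compare the preparations at equal, nonsaturating concentrations. Keep those concentrations modest, since excess Exo1 can excise without mispair recognition.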